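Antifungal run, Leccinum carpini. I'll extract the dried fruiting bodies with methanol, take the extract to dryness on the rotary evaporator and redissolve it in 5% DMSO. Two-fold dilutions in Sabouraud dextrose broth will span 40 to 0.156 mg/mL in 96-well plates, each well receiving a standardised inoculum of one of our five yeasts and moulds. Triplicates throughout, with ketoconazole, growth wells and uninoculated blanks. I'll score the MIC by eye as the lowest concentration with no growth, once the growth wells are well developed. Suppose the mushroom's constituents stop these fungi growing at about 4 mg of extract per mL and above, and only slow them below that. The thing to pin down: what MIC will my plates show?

My dilution series runs 40, 20, 10, 5, 2.5, 1.25, 0.625, 0.313 and 0.156 mg/mL, so a threshold of 4 falls between the 5 and 2.5 wells. I need to ask whether anything would move the visible endpoint from there.

Broth dilution was developed for pure, soluble, nearly colourless drugs. It relies on the solvent being harmless at the endpoint, and on anything visible in the well being growth. Does a crude mushroom extract meet those conditions?

I'll take the solvent first. The methanol is evaporated, leaving DMSO to consider, which can slow fungi at a few percent. If I make an 80 mg/mL stock in 5% DMSO and dilute in broth, my top well contains 2.5%, the 5 mg/mL well about 0.3% and the 2.5 mg/mL well about 0.16%. Even if the top well held the full 5%, those last two figures would only double. To lower my MIC, DMSO would have to turn slowed growth into none at about 0.3% or less, which is very unlikely.

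Then there is appearance. This mushroom darkens, and its extract may be brown and leave some sediment in the strongest wells. To mislead me, that would have to imitate growth at 5 mg/mL or hide it at 2.5. Those wells are eight and sixteen times weaker than the top one, and yeast buttons or mycelium should be distinguishable from a tint, especially beside uninoculated wells of the same extract concentration.

Could slowed growth pass for none? It might if I read early, but I'm waiting for well-developed growth wells and counting even reduced growth as growth.

I therefore expect my plates to show an MIC of 5 mg/mL for all five fungi, with no growth from 40 down to 5 and slowed but visible growth at 2.5. That brackets the true threshold between 2.5 and 5 mg/mL, consistent with 4.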